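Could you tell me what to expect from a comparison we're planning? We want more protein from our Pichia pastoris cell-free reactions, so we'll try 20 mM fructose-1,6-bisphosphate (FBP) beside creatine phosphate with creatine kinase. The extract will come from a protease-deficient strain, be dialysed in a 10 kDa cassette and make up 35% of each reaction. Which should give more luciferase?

Notice that you're putting two quite different systems through one extract recipe. Whenever candidates have different needs, a uniform treatment leaves some further from their best than others. In binding simulations, for instance, one charge correction can serve magnesium well yet understate calcium's affinity, probably because calcium retains more charge.

Your uniform treatment is dialysis. Creatine phosphate regenerates ATP through the enzyme you add, whereas FBP must pass through the extract's glycolysis, and small molecules supporting that pathway probably escape from the cassette. I therefore expect creatine phosphate to win, which could steer you away from the very improvement you want.

Before ruling FBP out, make extract that is neither dialysed nor gel-filtered. Simply hold some back from the cassette, and run both sources in both portions with the same template. In the crude portion, FBP may give around twice the creatine phosphate yield, although that figure rests on little evidence. I wouldn't try topping up the dialysed extract with NAD and phosphate instead, as that doesn't seem to restore the advantage. Start the crude reactions without added NAD, too, because it can lower their yield.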